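Watch honeybees respond equally to every component of a scent they were trained on, and you might decide that they learnt each equally well. Yet dilute the components enough, and only the dominant one keeps its full effect. At high concentration, even a weak memory is probably enough to make a bee extend its proboscis.

Any yes-or-no response has this limitation: once there is enough for a yes, it cannot tell barely enough from plenty.

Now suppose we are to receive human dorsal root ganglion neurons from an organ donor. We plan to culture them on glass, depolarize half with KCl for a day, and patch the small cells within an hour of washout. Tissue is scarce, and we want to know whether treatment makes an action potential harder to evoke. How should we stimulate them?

The spike corresponds to the proboscis, and sodium current to the memory. The customary square step resembles the concentrated scent, probably because it arrives before sodium channels can inactivate. Used alone, it could spend our tissue on a false negative. Our equivalent of dilution, however, is a slower rise. Human neurons do need more ramp current after prolonged depolarization, although it is less certain that more of them fail altogether.

So hold at −60 mV and use both waveforms in each cell. Keep ramps at 1 s and raise their peak by 100 pA up to 10 nA, checking first that most controls fire below that. Retain cells that fire only to steps, recording their ramp rheobase as above 10 nA. Find step rheobase in the same increments, then count spikes at each multiple up to four times that current.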